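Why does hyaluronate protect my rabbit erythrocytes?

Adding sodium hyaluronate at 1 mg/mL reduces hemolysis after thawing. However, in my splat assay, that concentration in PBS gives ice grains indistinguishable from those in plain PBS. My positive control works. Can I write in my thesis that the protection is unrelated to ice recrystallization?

Not yet. You can write, "Hyaluronate alone showed no detectable inhibition, and its activity with cells remains untested." Red cells can bring out inhibition that a PBS solution misses.

Rerun your pair alongside washed erythrocytes with and without hyaluronate, at equal hematocrit. Cover your freezing hematocrit and a range around it, with 8% as a reference. Drop 6 μL from about 1.5 m onto a slide at −78 °C, then hold at −8 °C for 20 minutes. Under polarized light, average the ten biggest crystals per field, using three or more independent replicates.

Now divide the size with polymer by the size without it, once for the suspensions and once for the cell-free solutions. A suspension ratio clearly under both one and the cell-free ratio indicates inhibition that depends on cells. Cross-check all four groups in a sucrose sandwich.

Support for this behavior is limited to one polymer and cell type, so your own working hematocrit is the test that counts. Inhibition there may contribute to protection, while its absence would greatly strengthen your proposed sentence.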